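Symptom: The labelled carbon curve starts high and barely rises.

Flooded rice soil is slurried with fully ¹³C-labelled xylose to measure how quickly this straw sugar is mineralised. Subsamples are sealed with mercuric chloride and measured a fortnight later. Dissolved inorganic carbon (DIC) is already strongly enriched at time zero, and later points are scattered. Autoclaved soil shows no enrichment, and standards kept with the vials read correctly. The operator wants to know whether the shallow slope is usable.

Likely cause: Cells may have survived the preservative and respired xylose inside the vials. Early subsamples contain the most unused label, and inflating them lowers the slope. Standards and autoclaved soil lack live cells, so their good behaviour proves nothing about fixation. Sulfide and organic matter can bind mercury, although the cause of such failures is unsettled.

Remedy: Treat the slope as unverified and repeat with a separate record of xylose consumption.

1. At zero and every later sampling, immediately freeze 2 ml without poison at −20 °C or below, alongside the 3 ml poisoned portion.
2. Quantify labelled xylose in the frozen series by gas chromatography–mass spectrometry.
3. Obtain each vial's excess ¹³C by multiplying DIC by its ¹³C atom fraction above natural abundance.
4. Compare this with 5 × (initial − remaining labelled xylose).
5. Remove and report vials that exceed the limit beyond combined measurement error, then refit. Passing does not exclude slight inflation.

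Prevention: No dose is known to work everywhere. Spike fixed water from live slurry with label, and confirm that enrichment stays unchanged over a fortnight. Filtration and refrigeration are sensible but need the same verification.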